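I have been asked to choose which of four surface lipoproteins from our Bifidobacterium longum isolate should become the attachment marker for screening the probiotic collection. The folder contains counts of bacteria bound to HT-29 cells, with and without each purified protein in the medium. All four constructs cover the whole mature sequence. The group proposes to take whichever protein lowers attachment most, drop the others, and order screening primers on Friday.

I should base this ranking on fragments that bind HT-29 cells but not bacteria, with each whole protein tested alongside. A whole adhesin can reattach to the bacterial surface and tether extra bacteria to the monolayer, sometimes raising counts tenfold or more. Our best candidate could therefore come last in the present ranking.

First I need flow cytometry of each tagged protein on host cells and, separately, on intact bacteria, against antibody-only controls. For any that binds both, I will express just the predicted ligand-binding domain, trying an N-terminal truncation first. It must keep its host binding while its bacterial signal falls to background.

Then I will add fragment, whole protein or irrelevant protein with the bacteria for an hour at 0.1–10 µg/ml, going higher if the cells are not saturated. R is bacteria per cell divided by the irrelevant-protein value, and percent inhibition is 100 × (1 − R).

Paralogs may share the blocked sites, so the winner deserves deletion and complementation if feasible. The primers can wait.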